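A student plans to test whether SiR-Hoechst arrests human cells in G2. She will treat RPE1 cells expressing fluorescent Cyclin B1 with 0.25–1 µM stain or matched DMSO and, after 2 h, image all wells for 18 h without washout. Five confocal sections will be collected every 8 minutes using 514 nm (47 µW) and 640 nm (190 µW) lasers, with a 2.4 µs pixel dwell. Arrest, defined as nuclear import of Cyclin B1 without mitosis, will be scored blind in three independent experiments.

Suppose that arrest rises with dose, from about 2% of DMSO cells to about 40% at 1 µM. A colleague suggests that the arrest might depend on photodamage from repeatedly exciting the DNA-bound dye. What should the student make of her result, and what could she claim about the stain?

Let's start with what the controls cover. The DMSO cells receive the same light and only 2% arrest, so illumination alone is tolerated. They lack a far-red absorber on their DNA, though, so the colleague's idea is fair, and both photodamage and chemical toxicity would rise with dose.

Now we size it up. At 640 nm, 190 µW for 2.4 µs gives about 0.46 nJ per pixel. Five sections at 135 time points total roughly 0.3 µJ, delivered in 1.6 ms spread over 18 hours. The dose per area depends on pixel size, but these are ordinary live-imaging settings, and silicon rhodamine is a relatively poor photosensitiser. To explain the result away, this intermittent excitation would have to cause most of a 38-point increase. Meanwhile, we have a Hoechst-derived ligand occupying the minor groove for 20 hours, including during replication. Such ligands can disturb replication and topoisomerases without light, giving us a direct route to G2 arrest. Light could contribute, but the dye itself is the likelier main cause.

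So we take the result as real. She can claim that SiR-Hoechst causes dose-dependent G2 arrest in RPE1 cells at concentrations up to 1 µM under these imaging conditions, and cannot be assumed to be an inert label. To add that the effect is independent of light, she should compare stained and DMSO wells kept dark until an endpoint measurement of G2 accumulation or γH2AX. We would expect the effect to persist, and her practical warning about the stain holds either way.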